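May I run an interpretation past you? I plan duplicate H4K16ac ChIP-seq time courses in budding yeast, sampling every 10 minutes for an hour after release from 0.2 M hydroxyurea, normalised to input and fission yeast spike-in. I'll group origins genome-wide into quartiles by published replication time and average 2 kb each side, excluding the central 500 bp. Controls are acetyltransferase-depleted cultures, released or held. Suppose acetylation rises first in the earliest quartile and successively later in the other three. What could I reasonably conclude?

Let me think about what could produce that order. Input normalisation accounts for the doubling of DNA as a region replicates, and the spike-in lets you compare overall levels between samples, so the rise should reflect more acetylated H4 per unit of DNA. Leaving out the central 500 bp keeps the nucleosome-depleted origin from dominating the average.

I do wonder about telomeres. Origins near them tend to fire late, and Sir2 removes this very mark, so could silencing make the late group lag? For that to explain your result, silenced origins would have to make up much of that group and also be graded across the other three. But there are only 32 chromosome ends against several hundred origins, and strong Sir silencing usually extends just a few kilobases inward. Those origins should be a minority even of the last quartile. They might lower its average somewhat, but they wouldn't make the second quartile follow the first, or the third follow the second. So I wouldn't let that change the interpretation.

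Then there are the depleted cultures. If the released ones progress through S phase without the rise, that ties it to the acetyltransferase, and comparing them with the held ones shows what resuming replication does to the existing mark. As for the clock, early origins have already fired in hydroxyurea, so your times are relative to release and won't give an exact delay after fork passage.

You could reasonably conclude that H4K16ac accumulates around origins in the order of their replication timing, early regions first and late regions last. That supports the mark being established on newly replicated chromatin following replication.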